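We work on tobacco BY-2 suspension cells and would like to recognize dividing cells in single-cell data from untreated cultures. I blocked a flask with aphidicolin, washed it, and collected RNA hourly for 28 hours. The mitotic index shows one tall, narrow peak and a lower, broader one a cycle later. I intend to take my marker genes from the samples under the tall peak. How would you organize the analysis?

Let the untreated cells tell you which hours to use. Your tallest peak is also the one closest to the drug treatment, and transcripts can crest before the event they serve.

Cold-shocked Dictyostelium illustrates the risk. Its sharp first division overlaps with growth gene expression, so markers taken there can point backward. The useful contrast is the lead-in to its second division, about 5–7 hours, against growth at 3 hours. Those hours will not transfer to tobacco, and your first cycle may prove sound, so check it.

1. Group the time-varying genes by peak hour.
2. Cluster the untreated cells separately and extract markers for division and growth states.
3. Test each marker set against each hourly group with a hypergeometric test, using genes detected in both datasets as background.
4. Choose windows from those overlaps, looking especially before the second mitotic peak. Mitotic annotations alone are insufficient.
5. Keep genes that peak in the division window and significantly exceed the reference.

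Confirm the score with an independent phase reporter, since the clusters helped to build it.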